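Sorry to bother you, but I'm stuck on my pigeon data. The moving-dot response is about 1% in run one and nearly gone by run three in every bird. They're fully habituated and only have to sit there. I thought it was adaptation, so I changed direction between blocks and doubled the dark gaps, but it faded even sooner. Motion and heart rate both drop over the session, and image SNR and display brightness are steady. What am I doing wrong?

Your pigeons are probably dozing off and need a reason to stay awake. Falling heart rate and motion both fit, and longer dark gaps would make a comfortable bird sleepier, whereas they should have relieved adaptation.

The quickest check is to film an eye with an MR-compatible infrared camera. Once the response fades, rouse the bird with a brief sound or touch and repeat the identical stimulus. If the eyes open, heart rate rises and the response returns, you have your answer. Watch the stimulated eye, or ideally both, since pigeons can sleep with one open.

With ethical approval, withhold water overnight, offer about 0.2 ml at the beak tip during every stimulus, no response required, and restore free access afterward. Drinking barely moves a rigidly fixed head. You'll be measuring dots plus reward, so log jaw movements with a piezo sensor, focus on primary visual areas such as the entopallium, and add dots-only and water-only trials if you need to separate them. The size of the benefit is uncertain, so keep filming.

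Also replace darkness with a dim gray background or stationary dots at matched luminance, and return to your original gaps, with some jitter. Try runs of about five minutes with a brief wake-up between them, letting the bird settle for a minute before scanning. Schedule shorter sessions during their normal daytime, counterbalance condition order, and check that the bore isn't too warm. If that isn't enough, train a simple rewarded response, such as opening the beak to occasional targets, and model those trials separately.

Should the response fade in demonstrably alert birds, habituation to the dots is the next candidate, so vary speed and pattern and spread runs across days.

Your first runs should still be useful. For the later ones, plot each block's response against heart rate, which gives you a preliminary test today.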